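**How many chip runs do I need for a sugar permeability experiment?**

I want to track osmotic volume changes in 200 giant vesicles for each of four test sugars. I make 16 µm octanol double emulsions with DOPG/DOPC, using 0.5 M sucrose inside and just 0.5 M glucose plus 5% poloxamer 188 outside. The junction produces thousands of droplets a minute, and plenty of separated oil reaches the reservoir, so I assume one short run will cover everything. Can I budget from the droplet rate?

**Best answer**

Budget from the number of sealed vesicles you recover. Your recipe has no glycerol, and under that condition 5% poloxamer can pop droplets just as their oil comes off. You would see separated oil either way. Some groups get good vesicles routinely while others get almost none, with no known explanation, so your droplet rate could be wildly misleading.

Start with a short, timed collection, adding calcein to the sucrose and a fluorescent tag to the membrane. Count bright, cap-free vesicles. If there are plenty, go straight to the final paragraph.

If you mostly find oil in a fluorescent haze, **drop the external poloxamer to 0.1% w/v and put 0.02% in the core**. Keep your sugars and repeat the count.

You may then have intact vesicles with oil stuck to them, which would distort permeability measurements. Work through these adjustments:

1. Dissolve 25 mg/mL lipid in the octanol, using two parts DOPG to one part DOPC. Less charge demands more lipid, around 35 mg/mL at one-third DOPG.
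2. Use a channel about 13 µm high, so that your droplets are slightly squeezed.
3. Run at roughly 1 mm/s. With a width of 600 µm, all feeds together should total about 28 µL/h. Widen the channel if you need more output.
4. Provide about 3 cm of travel, giving 30 seconds.
5. As a last resort, spin for 60 seconds at 2,000 × g. This broadens the size distribution, so measure each vesicle's radius.

Keep production salt-free if possible, because 100 mM salt can stop these lipids from shedding oil. All these settings trace to one setup and few lipids, so check them on your chip.

Finally, verify on a spare sample that α-hemolysin releases calcein while untreated vesicles keep it, since extra bilayers would lower apparent permeability. Then calculate runs = 800 ÷ usable vesicles imaged per run, round up, and allow for independent repeat batches.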